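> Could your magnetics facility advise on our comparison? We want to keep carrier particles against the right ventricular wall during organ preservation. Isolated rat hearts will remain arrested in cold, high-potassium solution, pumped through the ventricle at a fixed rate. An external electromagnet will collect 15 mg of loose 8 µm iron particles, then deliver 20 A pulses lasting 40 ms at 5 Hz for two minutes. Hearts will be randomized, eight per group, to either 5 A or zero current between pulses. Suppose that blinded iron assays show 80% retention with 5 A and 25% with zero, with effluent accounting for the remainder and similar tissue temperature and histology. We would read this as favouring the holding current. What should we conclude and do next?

Your pulses occupy 40 ms of every 200 ms, so without a holding current the particles spend four fifths of the time exposed to flow with little magnetic force on them. Better retention at 5 A is physically reasonable, but it is worth asking whether anything else could produce 80% against 25%.

Differences in contraction or flushing could, except that the hearts are arrested and the pump rate is fixed. Particles can lodge among the ventricular trabeculae, but randomization should spread that tendency across both groups, and both begin with the same collection step. The holding current adds about a quarter to resistive heating in the coil, which might have made damaged tissue trap more iron. Your similar temperatures and histology argue against that. Biased measurement or unequal recovery is also a poor explanation, given blinded assays and effluent that accounts for the balance, while native tissue iron is tiny beside 15 mg.

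A continuous field may keep the particles chained in clumps that resist washout, and it also doubles the mean current from 4 A to 8 A. Your design cannot separate these effects from the benefit of an uninterrupted pull. However, they are consequences of switching on the holding current, so they would explain its advantage without overturning your choice between these two settings. Could the extra iron simply be floating in the cavity? That seems unlikely, because dense iron particles in a field gradient move towards the magnet until the wall stops them, while suspended ones are exposed to the outflow.

We would therefore be confident in your reading, assuming the difference is reasonably consistent across hearts. A 5 A holding current substantially improves retention during two minutes of pulsing in cold, arrested hearts at this flow rate. Report it in those terms, adopt 5 A between pulses, and proceed to your preservation work. This comparison needs no further control group.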